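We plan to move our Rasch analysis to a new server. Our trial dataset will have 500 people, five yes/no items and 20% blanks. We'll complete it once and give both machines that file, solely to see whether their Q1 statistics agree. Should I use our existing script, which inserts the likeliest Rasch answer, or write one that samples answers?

Your script puts best guesses into data bound for a fit test. Such guesses follow rigidly from the other entries, so they lack the scatter that a probability model expects, and refitting doesn't absorb the difference. At your rate of blanks, Q1 can reject a true Rasch model more often than not, even when the gaps are completely random. Anyone judging the questionnaire would need to analyse only the observed answers or sample from the Rasch probabilities.

You, however, are judging the server. The statistic may well be inflated, but both machines read the same file, so they should return the same inflated number. Filling cannot create a disagreement between them. Use the existing script, run Q1 with identical settings on each machine, and compare the two values.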